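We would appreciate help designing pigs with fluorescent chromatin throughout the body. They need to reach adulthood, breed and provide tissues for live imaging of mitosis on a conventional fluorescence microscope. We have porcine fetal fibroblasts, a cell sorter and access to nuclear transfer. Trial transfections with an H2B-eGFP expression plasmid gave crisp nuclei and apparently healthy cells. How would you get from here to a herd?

Most people would drive H2B-eGFP from CAG, but the resulting pigs can pass every early check and then need euthanasia at three to five months for lameness, tremor and ataxia. Excess histone fusion is probably responsible. I would use endogenous beta-actin expression, which gives about half the brightness, enough for your microscope, and can produce healthy breeders.

1. Choose a Cas9 guide in the ACTB 3′ untranslated region. Leave the coding sequence, stop codon and native polyadenylation signal undisturbed.
2. Make a circular donor with an encephalomyocarditis virus internal ribosome entry site followed by porcine H2B-eGFP, flanked by homology arms of about 1 kb each. Exclude any promoter, extra polyadenylation signal, drug marker or intact guide target. One transcript will then make actin and the reporter as separate proteins.
3. Transfect the fibroblasts with Cas9, guide and donor. Sort about four days later, expecting around 2% positives, and raise single-cell colonies.
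4. Using primers outside the arms, establish that both junctions are correct and one wild-type allele remains.
5. Perform nuclear transfer with heterozygous colonies showing even nuclear fluorescence. Do not chase maximum brightness.
6. Follow gait in founders and offspring well past five months before enlarging the herd. Examine brain, spinal cord and muscle from any affected animal.
7. Mate carriers to wild types, expecting about half the piglets to inherit the reporter. Keep the line heterozygous, as homozygotes are untested.
8. Compare GFP with DAPI in frozen sections of every tissue you need. Paraffin processing destroys the fluorescence, so use anti-GFP antibody on those sections.

Your own monitoring matters because long-term experience is limited, no safe expression threshold is known, and integration or other construct features might contribute to the disease. Single-copy CAG at ROSA26 remains untested for this fusion, and a safe insertion site cannot prevent harm from the protein itself.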